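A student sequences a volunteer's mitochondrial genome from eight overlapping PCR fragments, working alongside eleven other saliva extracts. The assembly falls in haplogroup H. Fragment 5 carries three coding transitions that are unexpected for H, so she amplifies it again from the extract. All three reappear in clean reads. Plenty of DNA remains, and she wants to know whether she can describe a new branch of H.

**1. What has her repeat established?**

It ties fragment 5 to the volunteer's extract, but leaves the other seven untested. Because mtDNA does not recombine, discrepancies confined to one fragment suggest a sample mix-up. Usually the odd fragment is the intruder, but it could be the only piece from this volunteer. In that case, even haplogroup H would be wrong.

**2. What should she do next?**

She should seek a lineage that explains the three transitions, including among the other extracts. With all of fragment 5 and its overlaps reread, she must also amplify at least one majority fragment from the original DNA and read sites separating the lineages. Having ample DNA, she should check all seven. Old PCR products would preserve any swap.

**3. Which result would let her accept the variants?**

Fresh data from both sides, classified independently, must reproduce and fit one lineage. If the majority changes, she must resequence the whole genome. If two lineages persist, she should investigate contamination or nuclear copies of mtDNA.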